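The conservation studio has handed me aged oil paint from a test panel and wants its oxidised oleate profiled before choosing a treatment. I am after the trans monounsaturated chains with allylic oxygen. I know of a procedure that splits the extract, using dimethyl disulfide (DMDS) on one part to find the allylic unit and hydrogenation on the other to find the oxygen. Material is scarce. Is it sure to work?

Yes, it is a working way to locate the unit and its oxygen in such chains, although it hasn't been shown to beat other methods. The thioether peaks only partly separate, so I won't promise every minor isomer.

The split matters most. Some trans allylic acetates turn mainly into two mono(methylthio) thioethers over four days, and reading those as ordinary adducts could give me a wrong bond or an extra compound. Leaving the alcohols free is no guarantee either. At least one gives the normal adduct in a day, only to lose it during acid hydrolysis.

1. I leave 1.4 mg of extract overnight in 0.2 mL acetic anhydride and 0.2 mL pyridine, making acetates from alcohols and enones from hydroperoxides.
2. After drying, I reduce the enones for 5 minutes using 5 mg NaBH4 and 18.6 mg CeCl3·7H2O in 0.125 mL methanol with two drops of chloroform. I quench with aqueous ammonium chloride, dry and extract into chloroform.
3. To the dried extract I add 0.1 mL DMDS and 0.025 mL ethereal iodine (60 mg/mL). After four days at room temperature, I quench with 5% sodium thiosulfate and extract into hexane.
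4. I hydrogenate another 3.0 mg in ethanol over Adams' catalyst for 10 hours at room temperature.
5. I hydrolyse both in acetonitrile/HCl, giving the hydrogenated material 0.45 mL acetonitrile and 0.05 mL 5 N HCl for 4 hours at 75 °C. Then I acetylate, methylate and run GC-MS.

Thioethers give me three carbons, the keto and acetoxy chains show which bears oxygen, and the remaining two held the double bond.

Checking my conditions costs no paint. I treat methyl 8-acetoxy elaidate for four days and skip hydrolysis. Mostly mass 448, the bis adduct, permits direct reading, with a stability test before any hydrolysis. Mostly 342 or 436, the thioethers or tris products, means assigning only the unit. I will start the standard today and weigh out both portions.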